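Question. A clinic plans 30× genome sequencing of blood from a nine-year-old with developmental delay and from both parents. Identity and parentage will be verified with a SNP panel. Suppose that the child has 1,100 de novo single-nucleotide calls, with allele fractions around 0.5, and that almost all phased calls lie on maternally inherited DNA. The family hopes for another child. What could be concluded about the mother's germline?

Model answer. A swapped sample would generate many false calls, but the identity checks exclude it.

The inference nevertheless runs from cells that were examined to different cells that did the transmitting. Cell lineages within one body can diverge, and when the examined lineage discards something, its appearance in the next generation is mistaken for a fresh event.

The mother's blood was examined, whereas her egg did the transmitting. If her blood is dominated by a clone with a deletion, ordinary variants from the affected haplotype will be called de novo. They will be maternal and have fractions near 0.5, so neither observation distinguishes them from mutations. She could be wrongly counselled that her eggs are unusually mutated.

Nothing can yet be concluded about her germline, because a count this extreme often reflects somatic loss in parental blood. The clinic should first see whether the calls occupy one chromosomal region, and whether she lacks heterozygosity there compared with other samples. Under this explanation, many calls should be known polymorphisms, unless those were filtered out, and another maternal tissue should carry them as heterozygotes. If masking the region leaves roughly 60–70 calls, allowing for parental age, there is no evidence of an elevated germline rate in either parent.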